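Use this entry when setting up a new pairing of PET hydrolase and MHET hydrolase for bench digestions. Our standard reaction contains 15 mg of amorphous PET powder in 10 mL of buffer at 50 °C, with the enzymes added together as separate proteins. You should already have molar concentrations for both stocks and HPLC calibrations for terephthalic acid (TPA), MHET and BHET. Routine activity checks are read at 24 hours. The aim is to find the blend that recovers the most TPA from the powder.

1. Decide your harvest time first, and judge doses at that time. Even a little free MHET hydrolase, the helper, can slow depolymerization from the beginning, while relief of product inhibition arrives late. The routine 24-hour reading may show conversion dropping with dose, with an intermediate optimum emerging only near 48 hours.
2. Give every vial the same PET hydrolase and powder loadings, then add helper at molar ratios to hydrolase of 0, 1:6, 1:3, 1:2 and 1:1. Zero is a real contender for early conversion.
3. Collect aliquots at 12, 24, 36 and 48 hours, going longer if the curves are still approaching each other. This locates any crossover.
4. Sum the moles of TPA, MHET and BHET in the reaction to obtain N. Conversion is 192.2 g/mol × N ÷ 0.015 g, purity is TPA moles ÷ N, and TPA yield is their product. Record all three, because rising purity can mask lost conversion.
5. Express each conversion as a fraction of the zero-helper conversion at that hour. Any shortfall from one measures the net penalty.
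6. Include vials with catalytically inactive helper, since these reveal interference on its own.
7. Add realistic amounts of MHET to extra helper-free vials, deducting the addition from N. These show how much inhibition the helper could remove.
8. Adopt the blend with the best TPA yield at harvest once an independent ratio series agrees. Other laboratories have had mixed results, so recheck whenever the pair or solids loading changes.
9. If the early penalty is unacceptable, compare fusions with PET hydrolase alone at equal molarity. Vary domain order and linker, favoring predicted structures with an open substrate cleft. An N-terminal helper with a flexible linker of 20–36 residues is a reasonable start. Expect many designs to fail, and follow the whole reaction, because an unstable helper can lose its advantage.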